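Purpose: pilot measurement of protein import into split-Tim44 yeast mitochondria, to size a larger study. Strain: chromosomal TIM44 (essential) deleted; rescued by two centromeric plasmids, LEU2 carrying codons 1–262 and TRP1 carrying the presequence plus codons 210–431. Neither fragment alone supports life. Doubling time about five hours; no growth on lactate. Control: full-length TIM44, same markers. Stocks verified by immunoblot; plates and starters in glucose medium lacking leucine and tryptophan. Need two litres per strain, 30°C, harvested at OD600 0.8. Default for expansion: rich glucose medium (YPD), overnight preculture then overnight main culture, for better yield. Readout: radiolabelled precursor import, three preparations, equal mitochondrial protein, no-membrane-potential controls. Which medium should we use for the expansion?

The usual worry with YPD is plasmid loss, but here each fragment is essential, so a cell that drops either plasmid stops growing. The control likewise has to keep its TIM44. On that count, rich medium looks safe.

That argument assumes the only way to live is to keep both halves, though. Look at the boundaries, 1–262 and 210–431. They share 53 codons, about 160 base pairs, which is plenty for homologous recombination in yeast. An exchange there would rebuild full-length TIM44, and that cell would no longer need two plasmids. The stock immunoblot wouldn't have seen a rare recombinant, or one that arose later.

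Would it matter over two overnights? Suppose a repaired cell doubles in 1.5 to 2 hours against your five. Over 36 hours, it gains roughly two thousand to a hundred thousand fold. We don't know the starting frequency, but one in ten thousand could become a substantial share of the harvest. Those mitochondria should import well, so you'd underestimate the defect and size the larger study wrongly. Equal protein and no-potential controls wouldn't reveal it, and three preparations could all drift the same way.

Would dropout medium help? It removes recombinants that shed a marker as their plasmids resolve or segregate, and it should slow the fast growers somewhat. But a recombinant can keep both markers, so it's only a partial barrier. Still, what does YPD buy us? You're harvesting two litres at OD 0.8 either way, so mostly time rather than cells. Lactate is out, since the split strain can't grow on it and it would select directly for repair.

So I'd expand both strains in glucose medium lacking leucine and tryptophan. Start each preparation from a separate small, freshly streaked colony, and immunoblot each final mitochondrial preparation for full-length Tim44, rejecting any split-strain batch that shows it.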